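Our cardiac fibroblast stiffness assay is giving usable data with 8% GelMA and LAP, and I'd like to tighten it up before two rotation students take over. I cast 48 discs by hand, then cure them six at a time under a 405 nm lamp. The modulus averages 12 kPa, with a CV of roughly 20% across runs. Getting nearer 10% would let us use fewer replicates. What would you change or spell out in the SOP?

I'd first remove the wait between casting and curing. Your last discs cool for longer than the first, and GelMA that physically gels before exposure usually cures stiffer. Cast six, cure six, and specify the following:

1. Hold the precursor at 37 °C in the dark, and fix the mould temperature and the delay before curing, for example 60 seconds.
2. Lock the lamp height and mould position with a jig. Measure irradiance at all six positions each session, aiming for agreement within 5%, and use a timer.
3. Reserve one GelMA lot, add LAP from a stock solution, and state the dissolution time and temperature.
4. Use a positive displacement pipette and covered moulds with spacers, since uneven faces distort the modulus. Reject discs with bubbles.
5. Swell for 24 hours in PBS at 37 °C, measure each disc, and fix the test temperature, preload, rate and strain window.

Before handover, do three runs recording cure order and position. Trends with order suggest temperature, trends with position suggest the lamp, and shifts between days suggest preparation or testing. The mean may fall below 12 kPa, so retune exposure once if needed.

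Have each student match your modulus on cell-free discs, and cut replicates only once the fibroblast readout also tightens.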